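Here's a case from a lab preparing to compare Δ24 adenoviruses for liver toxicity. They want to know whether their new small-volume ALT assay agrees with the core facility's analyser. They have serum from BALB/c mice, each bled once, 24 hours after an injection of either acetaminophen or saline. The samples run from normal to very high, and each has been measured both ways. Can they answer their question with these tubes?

Some of you heard "adenovirus" and want another bleed. When would you be right? After an intravenous dose, capsids can kill Kupffer cells, with an enzyme rise at around 12 hours. Injury linked to viral gene expression can follow at 48–72 hours. To judge a vector, you need both samples. And because labs get mixed results, you would check those times in a pilot with your own vector and strain.

But look at what went into these animals. It was acetaminophen or saline. No capsid reached the liver, and no viral gene was expressed. All we are asking is whether two assays give the same number for the same tube, and one bleed that covers the working range serves perfectly well.

So carry on with an ordinary agreement analysis. Plot each pair's difference against its mean, using logs if the scatter grows with the level. Calculate the mean difference, plus and minus 1.96 standard deviations of the differences. If those limits fall within the tolerance you set beforehand, the assays agree well enough.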